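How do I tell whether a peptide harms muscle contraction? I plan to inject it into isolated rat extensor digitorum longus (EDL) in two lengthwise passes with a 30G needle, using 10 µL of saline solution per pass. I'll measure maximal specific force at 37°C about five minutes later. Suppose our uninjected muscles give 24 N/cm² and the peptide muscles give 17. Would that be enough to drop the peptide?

Dropping it on those numbers would blame the peptide for a loss that the injection produces by itself. Two lengthwise 30G passes take about 30% off maximal specific force in this preparation, even with an empty needle. Your expected vehicle baseline is 0.7 × 24, or about 17 N/cm², which is just where a harmless peptide would land.

Run four time-matched groups: untreated, needle-only, saline and peptide. Keep the passes and handling the same in the last three. Needle-only against untreated tells you what the procedure costs. Saline against needle-only tells you what the fluid adds, and at your volume you should expect nothing detectable. Peptide against saline answers your question, because both have been through the same injection.

Make these comparisons at 100–200 Hz. The deficit can go unnoticed in a twitch or at 60 Hz.

If the peptide muscles are clearly weaker than the saline muscles, count that difference against the peptide. If both sit near 17 N/cm², keep it as a candidate.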